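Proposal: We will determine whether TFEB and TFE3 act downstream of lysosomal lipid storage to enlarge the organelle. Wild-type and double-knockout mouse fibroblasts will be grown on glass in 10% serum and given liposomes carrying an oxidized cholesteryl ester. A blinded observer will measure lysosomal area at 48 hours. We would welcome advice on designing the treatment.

Review: The aim concerns one job of these factors, but the knockout removes all their jobs. Where several processes depend on the same component, their combined failure tends to be charged to whichever is being studied. A double mutation in the scaffold protein TKS5 makes lipid binding look essential for reaching endosomes, because it also breaks an association with a partner protein.

Your second casualty could be ingestion of the liposomes. Lysosomes that receive no lipid have no reason to swell, and you would overstate the downstream role.

Even in serum, these knockouts can accumulate less dextran and gain no detectable cholesterol from liposomes, probably because pinocytosis is weaker. Not every group finds an uptake deficit, so please begin by measuring it. Run a dose and time series, extended upward for the knockout, and assay washed cells for cholesterol above vehicle, per milligram of protein. Give each line the concentration that yields the same load, keep the duration fixed, and measure load again in the main experiment.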